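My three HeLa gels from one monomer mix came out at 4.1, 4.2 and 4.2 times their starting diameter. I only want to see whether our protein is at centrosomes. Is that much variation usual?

Yes, that's normal, and your gels agree very well. The spread is under 3%, or about 1 mm on a gel cast at 12 mm, which is about as accurately as you can measure with a ruler. It won't affect whether your protein appears at centrosomes, so go ahead with all three.

A few things will make the imaging easier to interpret:

- Include a centrosome marker, such as acetylated tubulin for centrioles or pericentrin for the surrounding material. Expanded centrioles should be roughly 1 µm wide and 2 µm long.
- Find centrosomes in the marker channel first, then take z-stacks, since a single plane easily misses them.
- Check a piece stained without the primary antibody against your protein, because bleed-through from a bright marker can mimic colocalisation.

Look at 10 to 20 cells per gel, including some mitotic ones in case recruitment depends on the cell cycle, and use each gel's own factor for its scale bars.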